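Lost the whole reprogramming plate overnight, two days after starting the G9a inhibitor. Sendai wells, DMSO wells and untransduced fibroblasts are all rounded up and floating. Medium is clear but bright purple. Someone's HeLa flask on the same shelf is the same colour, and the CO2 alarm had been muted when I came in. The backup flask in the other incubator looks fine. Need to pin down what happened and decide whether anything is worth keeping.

The incubator almost certainly lost CO2, turning the medium alkaline enough to kill the cells. The purple HeLa flask and dead controls clear the inhibitor of these deaths.

- Discard the plate as Sendai waste. Any survivors would be too stressed for a valid comparison.
- Move other cultures to the good incubator, changing the medium on any still attached, and tell the HeLa owner.
- Check the cylinder, regulator, tubing and door seal, and read the log. Verify 5% CO2 independently, since the sensor could be faulty, and unmute the alarm.
- Expand the backup and freeze a few vials before using it.

Restart with fresh vector once the backup is growing well. If your inhibitor is CM272, omit it, as it can abolish Sendai reprogramming, probably by inducing interferon genes. Other G9a inhibitors may not, but limit them to a few test wells. Before trusting the repaired incubator, check that a dish of medium stays red in it overnight.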